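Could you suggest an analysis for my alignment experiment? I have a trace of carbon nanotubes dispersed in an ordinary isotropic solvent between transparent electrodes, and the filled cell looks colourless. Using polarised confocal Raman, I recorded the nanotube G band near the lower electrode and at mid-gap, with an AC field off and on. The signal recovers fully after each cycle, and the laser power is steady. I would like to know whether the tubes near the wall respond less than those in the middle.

Go ahead and compare the plain off/on ratios. Subtract the baseline, integrate the G band, and calculate S_off/S_on at each depth from spectra taken with identical settings. Repeat the switching cycle at several spots to obtain an uncertainty, then see whether the difference between depths exceeds it.

That comparison would be unsafe in a liquid crystal. There, the field turns the whole medium and changes its refractive index, so the focus shifts and distorts by an amount that varies with depth. Each spectrum must then be divided by a polarisation-insensitive band of the liquid crystal before reorientation is compared.

Your light travels through an isotropic solvent containing only a trace of tubes. Turning them leaves the index practically unchanged, so you sample the same volume in both states. Any fixed loss of signal with depth cancels in the ratio, and no extra correction is needed.

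A ratio reproducibly closer to one near the wall therefore supports a smaller orientational change there, averaged over your focal volume.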